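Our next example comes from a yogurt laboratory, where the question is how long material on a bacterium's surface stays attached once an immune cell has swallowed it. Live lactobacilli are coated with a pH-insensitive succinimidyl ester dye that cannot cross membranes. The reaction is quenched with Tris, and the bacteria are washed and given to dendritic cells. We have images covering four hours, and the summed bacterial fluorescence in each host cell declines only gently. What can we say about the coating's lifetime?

The usual approach is to fit the falling signal and call that the loss rate. Its weakness is that it measures a balance, namely what leaves minus whatever is still being added. That matters when intracellular bacteria have been fed a D-Ala-D-Ala probe. They can draw on retained probe long after the wash, even with unlabeled competitor present, and a rapidly replaced wall can look permanent. There you would stop incorporation with a reversible inhibitor, then lift the block and watch for label returning.

But look at how these bacteria got their color. The dye was attached chemically, and the reaction was quenched before they met a host cell. Leftover dye can no longer react, and it is no building block for wall synthesis. Nothing is topping up the signal, so we can proceed in the ordinary way.

First, set time zero at the removal of uningested bacteria. Second, outline the internal bacteria with an independent counterstain, so that you include dim ones and exclude dye shed elsewhere in the cell. Third, subtract background and add up the bacterial fluorescence in each host cell. Using the total keeps bacterial division from passing for loss. Fourth, check bacterial and host counts, and use a fixed sample to check for bleaching. Fifth, fit the totals to L(t) = A·exp(−kt) + C, where A is the part that decays and C is the floor. Finally, divide ln(2) by k to get the half-life.

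With such a gentle decline, four hours may not pin down both the rate and the floor. In that case, extend the chase or simply report the fraction remaining. Remember also that this dye marks accessible amines, many of them on proteins, so your answer concerns labeled surface material in general. Within that scope, the plain reading is right, and the coating is being lost slowly.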